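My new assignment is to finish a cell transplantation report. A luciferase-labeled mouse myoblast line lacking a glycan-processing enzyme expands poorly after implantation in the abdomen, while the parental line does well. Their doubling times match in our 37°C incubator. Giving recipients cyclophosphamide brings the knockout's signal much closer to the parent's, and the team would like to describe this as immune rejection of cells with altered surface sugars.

What bothers me is that our incubator holds one temperature and a mouse does not. An abdominal graft approaches 38°C each night, and a glycosylation defect could be harmless at 37°C yet limiting there. Since cyclophosphamide can cool recipients by about 1°C, better engraftment could occur without rejection ever having been involved.

I'll culture parental, knockout and add-back cells at 36, 37, 38 and 39°C, checking the medium with a calibrated probe. Across three or more independent runs, I'll track viability and divide the knockout's growth rate by the parent's. I'll also get core temperatures from drug and vehicle recipients through both light and dark phases.

If relative growth and viability are flat across the animals' range, cooling is unlikely. If the knockout suffers at the warm end and the add-back does not, I'll keep treated recipients as warm as controls. Rescue that disappears would implicate temperature, whereas continued rescue would suggest immunity or another drug action. I'm borrowing this concern from limited fungal evidence, so I won't assume either outcome.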